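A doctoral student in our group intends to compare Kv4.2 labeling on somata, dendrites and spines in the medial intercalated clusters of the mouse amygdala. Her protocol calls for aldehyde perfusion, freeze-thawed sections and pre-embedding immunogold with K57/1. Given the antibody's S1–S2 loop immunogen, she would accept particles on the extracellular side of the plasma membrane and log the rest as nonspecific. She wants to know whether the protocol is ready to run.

Change the acceptance rule so that both sides of the membrane are scored, and expect the signal on the inside. Although the S1–S2 loop is predicted to be extracellular, K57/1 gold lies along the cytoplasmic side of extrasynaptic membranes in fixed intercalated neurons. This holds for somata, dendrites and spines, so her rule would reject the real labeling in all three compartments.

For the pilot, she should perfuse with 4% formaldehyde, 0.05% glutaraldehyde and 15% of a saturated picric acid solution. The freeze-thaw step should stay, because it gives reagents access to the cell interior. She should then incubate with K57/1 at 2.5 μg/ml, silver-enhance the gold, and note the side and compartment of every membrane-associated particle.

Two controls decide whether the inner particles count. Sections from a Kv4.2 knockout, carried through the same solutions and enhancement time, should lack them. Wild-type sections incubated with the C-terminal antibody (residues 454–469, 1.6 μg/ml) should display the same pattern as K57/1. Labeling that meets both tests is specific.

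She should then confirm the side with a technique that does not share the penetration and enhancement problems of sections. SDS-digested freeze-fracture replicas serve well, using tissue fixed in 1% formaldehyde with the picric acid unchanged. On inspecting both faces, she should expect gold on the wild-type P-face and no labeling on either knockout face.

Her thesis should describe the location without assigning a cause. Displacement of the loop during processing, an error in the predicted topology, and binding to a cytoplasmic epitope on Kv4.2 or a partner are all conjectures, and these controls do not choose among them.

With the controls in hand, she should run the full series and report inner-side particles per micrometer of membrane for each compartment.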